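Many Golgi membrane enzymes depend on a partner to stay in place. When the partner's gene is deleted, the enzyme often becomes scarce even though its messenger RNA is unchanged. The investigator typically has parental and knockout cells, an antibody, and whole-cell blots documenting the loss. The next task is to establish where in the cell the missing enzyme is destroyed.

The customary test is to add bafilomycin A1 and stain for lysosomal accumulation, but the drug can alter the journey being studied. Its target pump also acidifies the Golgi, where prolonged treatment may preserve the enzyme, apparently by preventing exit. The resulting image need not show the normal site of destruction. Evidence for this block rests on localization, and its strength varies.

Instead, purify lysosomes from cells that have never received bafilomycin. Prepare both genotypes untreated and after 24 hours with E64d, leupeptin and pepstatin A. Verify that the fractions contain little Golgi or endoplasmic reticulum. Blot them with long exposures, retaining the bottom of the membrane, since fragments can escape detection by microscopy. Divide each band by a lysosomal membrane marker.

Extra enzyme accompanied by fragments in knockout lysosomes indicates delivery. A weak untreated signal, however, can reflect efficient digestion, which makes the inhibitor comparison essential. Look for a rise exceeding that in parental lysosomes. Because inhibitors do not reveal cargo in every cell line, the absence of a rise is inconclusive.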